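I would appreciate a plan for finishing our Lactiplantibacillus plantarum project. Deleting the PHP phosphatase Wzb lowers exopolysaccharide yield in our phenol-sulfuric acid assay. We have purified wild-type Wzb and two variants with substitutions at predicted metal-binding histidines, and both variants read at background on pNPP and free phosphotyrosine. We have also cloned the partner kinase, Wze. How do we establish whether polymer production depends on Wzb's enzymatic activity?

The usual approach is to call those variants dead and see whether they rescue, but small artificial substrates can exaggerate a defect. A histidine mutant can fail on several of them and still match wild type on its kinase in an endpoint assay. Protein contacts might support the weakened site, or a slow enzyme might have time to finish. You could then read catalytic rescue as a structural role.

First, add an alanine substitution of the catalytic arginine in motif III. It is your best candidate, although it needs validation too.

Second, and most importantly, assay every variant on Wze. Purify its catalytic domain from Escherichia coli and confirm that it is autophosphorylated. Mix 5 µg with 5 µg of phosphatase in 50 µl at pH 8 with 1 mM manganese chloride, and incubate for two hours at 37°C. Optimize pH and metal with wild type, which may barely work at pH 7. Include wild-type, no-enzyme, and EDTA reactions.

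Third, immunoblot for phosphotyrosine and total Wze, and calculate:

Fraction remaining = (phosphotyrosine/Wze with enzyme) ÷ (phosphotyrosine/Wze without enzyme).

Accept a variant as inactive only if this stays near one after long incubation. To compare rates among active variants, use less enzyme and earlier samples.

Fourth, complement the deletion with wild type and an accepted variant. Measure polymer yield, and check Wzb abundance, Wzb folding, and cellular Wze phosphorylation.

If a stable, folded, validated mutant fails to restore yield, catalysis is probably required. If it restores yield while Wze stays hyperphosphorylated, you have support for a noncatalytic role. Rescue by your current variants, without the Wze assay, would show only that those histidines are dispensable.

The evidence for this mismatch is narrow and comes from purified proteins, so let your own blots decide. If Wze proves not to be the physiological substrate, compare several independent active-site mutants and keep your conclusion provisional.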